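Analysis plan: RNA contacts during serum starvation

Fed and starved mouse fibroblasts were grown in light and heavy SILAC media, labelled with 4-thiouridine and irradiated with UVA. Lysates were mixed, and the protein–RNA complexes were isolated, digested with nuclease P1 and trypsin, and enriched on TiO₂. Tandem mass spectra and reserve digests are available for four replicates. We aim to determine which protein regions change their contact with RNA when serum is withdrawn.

A quick analysis allowing one phosphate per nucleotide, as P1 cleavage implies, could produce plausible ratios while omitting the largest class of crosslinked peptides. Every search will therefore include the mononucleotide diphosphate (4-thio-UMP − H₂S + HPO₃, +385.9916 Da) together with the monophosphate (+306.0253 Da). Dinucleotides cannot stand in for it and will be retained only if a pilot supports them.

Adducts will be cleavable and allowed on any residue, with up to three missed cleavages and a 1% false discovery rate. We will report each adduct's frequency before calculating ratios, because evidence for diphosphate dominance is narrow and comes from yeast.

Starvation also alters protein phosphorylation, and a phosphopeptide bearing the monophosphate exactly mimics the diphosphate's mass. We will exclude phosphorylation from the crosslink search but require several fragments showing unphosphorylated serine, threonine and tyrosine. A reserve digest will receive lambda phosphatase, with loss of ordinary phosphopeptides verified separately. Continued diphosphate abundance will support a phosphate on the nucleotide, whereas its disappearance will suggest phosphopeptides.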